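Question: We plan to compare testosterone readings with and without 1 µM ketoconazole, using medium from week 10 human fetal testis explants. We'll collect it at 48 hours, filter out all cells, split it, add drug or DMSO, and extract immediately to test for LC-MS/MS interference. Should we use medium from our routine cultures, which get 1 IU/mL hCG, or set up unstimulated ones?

Best answer: A stimulant and an inhibitor of one pathway appear together here, and extra drive can sometimes make up for a partial block. That is probably why hCG can hide ketoconazole's suppression of testosterone in living explants. Labs differ on this, so anyone modelling androgen deficiency should keep hCG to a separate arm and check that testosterone falls.

Compensation, though, needs cells that are still making steroid when the inhibitor arrives. Yours are gone before the drug goes in. Both halves of each sample start with the same testosterone, and hCG has nothing left to act on.

Use your routine medium, hCG included. Match the DMSO, extract the pairs together, and read any consistent difference as an effect of the drug on the measurement.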